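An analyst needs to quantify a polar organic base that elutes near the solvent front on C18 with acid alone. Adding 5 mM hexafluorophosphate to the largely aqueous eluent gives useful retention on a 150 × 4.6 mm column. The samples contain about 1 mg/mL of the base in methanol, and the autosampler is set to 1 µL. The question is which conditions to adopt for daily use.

The conditions follow from what produces retention.

1. Define k = (tR − t0)/t0, using the retention time and void time. In acid, the base is charged and k is small. The chaotropic anion increases k, so the band's speed depends on the anion concentration around it.

2. Describe that dependence empirically as k = a + b ln C, for salt concentration C of roughly 5–40 mM. Then dk/dC = b/C, so a small absolute change in concentration matters four times as much at 5 mM as at 20 mM.

3. Consider the injection. The void volume is around 1.5 mL, making 1 µL about 0.07% of it. The usual volume rules call this harmless, but they ignore the counterion.

4. Count what arrives. A base of about 160 g/mol contributes roughly 6 nmol, or 12 nmol of charge if it accepts two protons. A microliter of eluent holds only 5 nmol of hexafluorophosphate. The plug brings none, and its methanol also weakens retention.

5. Parts of the band could therefore travel at different speeds. This explanation is plausible but unproven, and counterion-stabilized conformers have also been proposed. In either case, the practical risk is a distorted peak that changes between injections.

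6. Increase the supply and reduce the disturbance. Use 20 mM ammonium hexafluorophosphate in the aqueous component, 0.1% formic acid throughout and 5% acetonitrile, and dissolve samples in mobile phase. If low salt and methanol are both required, inject 0.5 µL.

7. Preserve that supply when shortening runs by raising temperature or organic content first.

8. Verify the choice, since the amounts derive from nicotine and this argument predicts no threshold. Overlay six injections at the real solvent, volume and highest concentration, comparing shapes and areas. If they vary, compare diluents at equal load, then vary volume at fixed mass to separate solvent effects from overload.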